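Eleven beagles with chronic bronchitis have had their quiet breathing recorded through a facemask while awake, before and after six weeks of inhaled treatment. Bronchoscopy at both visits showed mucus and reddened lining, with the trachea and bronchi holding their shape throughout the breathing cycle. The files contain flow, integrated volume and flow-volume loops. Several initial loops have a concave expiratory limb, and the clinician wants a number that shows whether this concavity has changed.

Use the conventional ratio of peak expiratory flow to flow at mid-volume, read from the loops you already have. It follows from the way a loop is built.

The sensor records flow, Q(t), and its integral gives exhaled volume. An interval Δt therefore occupies a width of about Q × Δt on the volume axis. Parts of the breath that move plenty of air are displayed well, while parts that move little are compressed.

That compression matters in severe bronchial collapse, where a dog may expel most of its breath quickly and spend the rest of expiration releasing a trickle. The loop can then lack a scoop, and the trickle must be measured against time. These beagles' airways held their shape at both examinations, so that cause is absent. The feature of interest is already visible on the loop.

Bronchitic narrowing can reduce flow while substantial volume remains to be exhaled. The middle of the expiratory limb then sags relative to its peak. Dividing peak flow by the middle value captures the sag and cancels any factor that scales both flows equally.

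1. Check the zero-flow baseline and choose five to ten steady, leak-free breaths from each visit.
2. Integrate each expiration to obtain tidal volume, VT.
3. Read peak expiratory flow, PEF, and the flow when half of VT has left, EF50.
4. Calculate PEF/EF50. A deeper sag at mid-volume gives a larger value.
5. Take each dog's median at each visit, and subtract the initial value from the later one.
6. Report the paired changes with a confidence interval, alongside breathing rate and VT, because effort also affects tidal loops.

A falling ratio indicates less scooping, which you can confirm by overlaying each dog's loops from the two visits.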